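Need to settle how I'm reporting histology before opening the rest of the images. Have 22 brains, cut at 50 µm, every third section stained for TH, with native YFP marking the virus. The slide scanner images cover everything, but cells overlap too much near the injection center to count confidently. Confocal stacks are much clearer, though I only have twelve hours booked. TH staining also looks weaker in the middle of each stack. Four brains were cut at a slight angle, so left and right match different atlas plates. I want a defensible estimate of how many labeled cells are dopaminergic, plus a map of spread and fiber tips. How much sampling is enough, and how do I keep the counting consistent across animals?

I'll use confocal for colocalization and the scanner for spread and fiber tips. Twelve hours allows about 25 minutes per brain after setup. I'll start with three evenly spaced sections, sampling randomly placed grid fields, center included, aiming for 100 to 150 YFP cells per animal. That gives roughly ±5 to 6 percentage points at 90% specificity, before field clustering.

Weak central TH suggests poor antibody penetration, so I'll plot TH positivity against depth in three pilot stacks and fix one reliably stained counting depth.

With filenames blinded, I'll mark YFP cells where their nuclei are widest, then reveal TH. A colleague will recount 15%. I'll report TH+/YFP+ percentages per animal, with a mean and confidence interval.

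The angled brains stay in, with each hemisphere mapped to its own plate.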